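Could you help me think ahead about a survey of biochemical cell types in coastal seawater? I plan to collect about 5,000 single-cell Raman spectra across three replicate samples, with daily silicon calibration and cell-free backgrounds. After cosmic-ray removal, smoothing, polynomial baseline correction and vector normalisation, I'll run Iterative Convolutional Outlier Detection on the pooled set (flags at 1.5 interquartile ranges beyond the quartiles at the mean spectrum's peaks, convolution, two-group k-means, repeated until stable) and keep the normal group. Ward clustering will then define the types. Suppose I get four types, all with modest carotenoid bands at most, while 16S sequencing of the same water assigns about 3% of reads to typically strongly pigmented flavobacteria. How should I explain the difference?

Let's follow one pigmented flavobacterium. During collection and waiting, its carotenoids stay in its membranes, and it should remain pigmented if we work promptly in dim light. Under the laser it may bleach within seconds, especially during prolonged focusing. But resonance makes its bands near 1155 and 1520 cm⁻¹ so strong with green excitation that bleaching would have to be nearly complete to disguise it.

Now its spectrum joins thousands of paler ones. Vector normalisation leaves its pigment bands towering and shrinks its protein and CH bands, pushing several peaks beyond fences set by the majority. The filter cannot distinguish this from a fault, and iteration removes the milder cases too. Our cell probably disappears before Ward clustering sees it.

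Could it simply be too rare? Reads aren't cells, but 3% suggests roughly 150 spectra, and even a fivefold overestimate leaves 30.

So we should suspect our filter first, and we cannot claim that pigmented cells are absent or that only four types exist. Let's search the rejected spectra for clean, paired carotenoid bands recurring across samples, then recluster after excluding only technical faults such as saturation and empty acquisitions. We will probably recover a pigmented group, although pigment alone won't identify it as flavobacteria. If none appears, we should test bleaching with short, low-power exposures.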